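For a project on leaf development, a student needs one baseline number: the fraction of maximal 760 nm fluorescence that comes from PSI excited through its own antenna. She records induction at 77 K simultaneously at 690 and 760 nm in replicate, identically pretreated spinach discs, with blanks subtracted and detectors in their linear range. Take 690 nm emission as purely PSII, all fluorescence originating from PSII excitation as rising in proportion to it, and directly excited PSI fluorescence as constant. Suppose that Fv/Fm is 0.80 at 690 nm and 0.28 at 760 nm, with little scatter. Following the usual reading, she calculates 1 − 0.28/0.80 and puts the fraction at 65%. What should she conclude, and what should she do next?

Start with what the 760 nm signal contains. There is a constant part from directly excited PSI, and a part that begins as PSII excitation. By your assumptions, the second part has the same fractional rise as the 690 nm signal, so 0.80 of its maximum is variable. All the variable fluorescence at 760 nm belongs to it, which makes it 0.28/0.80, or 35%, of the maximum there. The question is whether anything else could be hiding in the remainder.

Energy spilling over from PSII is emitted by PSI, and PSII also has its own emission tail at 760 nm. Both originate in PSII excitation, however, so both already fall within the 35%. She would need to separate them to learn how much light PSI emits altogether, but she is asking only about PSI excited through its own antenna.

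The disc itself acts as a filter, reabsorbing 690 nm light much more strongly than 760 nm light. A fixed attenuation cancels in Fv/Fm, as does detector sensitivity. The two channels can also sample different depths, but that would matter only by breaking the proportionality you have specified, and nothing reported suggests it does.

The measuring light also closes reaction centres, so she could have missed the very beginning of the rise. Because the channels are recorded simultaneously and rise in proportion, that would shrink both Fv/Fm values by the same factor and leave their ratio intact. The light can oxidize P700 at 77 K as well, but any resulting change in directly excited PSI emission is excluded by your premise of constancy. Background and detector compression could distort the ratio, and the blanks and linear range deal with those.

None of these objections survives, so I am confident in her calculation under the stated model. She should report that about 65% of maximal 760 nm fluorescence comes from directly excited PSI in these discs, under her excitation and pretreatment conditions, and move on to the developmental work with that as her baseline.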